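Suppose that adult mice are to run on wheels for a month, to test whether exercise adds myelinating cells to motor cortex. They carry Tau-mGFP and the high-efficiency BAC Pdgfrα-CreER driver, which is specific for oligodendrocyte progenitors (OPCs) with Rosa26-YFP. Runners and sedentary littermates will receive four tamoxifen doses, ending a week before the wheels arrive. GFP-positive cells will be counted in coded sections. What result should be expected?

Running might seem likely to alter tamoxifen uptake, but dosing ends before anyone has a running group. The weaker assumption is that specificity transfers from one reporter to another. Reporters differ in where they are expressed and how readily they recombine, so a validation covers only the combination tested.

This driver, the Kang line, is clean with Rosa26-YFP, but with Tau-mGFP it can label cortex, corpus callosum and the wider CNS so broadly that individual cells cannot be identified. Expect uncountable sections in both groups, concealing any effect of exercise. The evidence is limited, and recombination in neurons is only a possible explanation. The pattern appears at both 7 and 30 days, and a single dose does not prevent it.

Trace instead with the less efficient Rivers Pdgfrα-CreERT2, after piloting the cross at those two times with vehicle and Cre-negative controls. It labels some OPCs as well as their descendants, so stain for PDGFRα and score as myelinating only those GFP-positive cells that bear internodes. These should be roughly a fifth of labeled cells in control motor cortex at day 30. Confirm the comparison in Kang mice lacking Tau-mGFP, giving 0.2 mg/mL EdU in drinking water from day 7 for about 24 days and counting EdU-positive, CC1-positive oligodendrocytes.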